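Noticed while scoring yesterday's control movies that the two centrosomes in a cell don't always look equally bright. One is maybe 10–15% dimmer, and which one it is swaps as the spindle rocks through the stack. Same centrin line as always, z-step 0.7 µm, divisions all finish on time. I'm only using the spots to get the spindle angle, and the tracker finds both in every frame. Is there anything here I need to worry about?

No, nothing here needs fixing. A 10 to 15% difference that swaps as the spindle rocks is what you'd expect from the optics. A centrin spot is about as small as the microscope can resolve, so with 0.7 µm steps it looks brighter when it lands on a plane and dimmer when it falls between two. The pole further from the coverslip also loses a little signal.

The two centrosomes can really differ in centrin content because their centrioles differ in age, but that difference would stay with the same pole. Yours swaps with position, and divisions finishing on time are good reassurance that the cells are tolerating the imaging.

Your angle depends on where the spots are, and a brightness difference this small will barely affect their fitted positions. Since the tracker finds both in every frame, I'd keep the settings as they are. Finer steps would cost more light, and you'd only want them if you later needed to compare pole intensities or resolve very small tilts.

If your angle includes tilt out of the imaging plane, use the tracker's subpixel z positions, because rounding to the nearest slice gives jumps of about 4 degrees on a 10 µm spindle. Otherwise, carry on scoring, and use the same settings for the experimental movies.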